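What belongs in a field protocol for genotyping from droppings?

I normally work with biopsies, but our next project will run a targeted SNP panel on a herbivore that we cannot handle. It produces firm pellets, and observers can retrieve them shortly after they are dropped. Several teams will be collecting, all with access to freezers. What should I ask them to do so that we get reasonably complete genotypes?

Best answer: Have them shake each fresh pellet in lysis buffer on the spot, throw the pellet away and freeze only the liquid. This captures the host cells on the surface and can approach biopsy call rates. The intuitive alternative of freezing pellets for later shaving can forfeit most of your panel, and buffer without agitation is only slightly better.

Issue tubes with room for a pellet to move, already containing the volume of buffer your extraction kit starts with. Pellets should be no more than about two hours old and should survive the shaking unbroken. Washes must stay cold, reach −20°C quickly and travel frozen. Put them straight into the kit's first step within a month.

The approach has little validation beyond a single species and kit, so rehearse with repeat pellets from a few individuals, then give all teams the same shaking time and force. Score samples by the share of panel loci left uncalled and by agreement between repeats. DNA yield will mislead you, because it includes gut microbes and diet.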